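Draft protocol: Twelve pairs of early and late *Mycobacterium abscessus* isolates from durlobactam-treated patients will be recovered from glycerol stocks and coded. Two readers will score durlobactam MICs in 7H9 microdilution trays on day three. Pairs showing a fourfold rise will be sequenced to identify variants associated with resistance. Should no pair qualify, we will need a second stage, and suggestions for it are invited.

Comments: A single assay decides here which samples get any further attention. Wherever a screen compresses real differences to the size of its own noise, true positives are discarded along with the negatives, and more samples or readers won't recover them.

The trays are such a screen for durlobactam. Resistant isolates could fall short of your threshold and go unsequenced, leaving you to conclude that none had arisen.

In laboratory strains of *M. abscessus*, losing PonA1 can lift the agar MIC more than sixteenfold, yet the broth MIC doubles at most. Other resistant mutants also hide in broth, for reasons still unknown. An unchanged broth result therefore clears no pair. Use agar dilution for the second stage, or better, for the first:

1. Fill 48-well plates with 7H10 agar containing twofold durlobactam dilutions from 1 to at least 128 mg/L, plus drug-free wells.
2. Adjust each pair and a susceptible reference to an OD600 of 0.05, and spot 15 µL per well.
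3. Incubate for five days at 37 °C, having agreed how to score haze and isolated colonies.
4. Repeat independently any rise of at least fourfold.
5. Sequence confirmed pairs for relatedness and inspect *ponA1*, without dismissing a shift because that gene is intact.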